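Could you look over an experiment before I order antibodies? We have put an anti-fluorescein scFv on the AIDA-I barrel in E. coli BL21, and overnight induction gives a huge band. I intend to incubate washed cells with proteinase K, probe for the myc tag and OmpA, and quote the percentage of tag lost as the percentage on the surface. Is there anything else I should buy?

Add anti-SurA to the order. A hard-to-export scFv can make the outer membrane leaky, and OmpA may look almost untouched while nearly half of a soluble periplasmic protein is digested. Your calculation could therefore return 50% for a construct that displays nothing.

Divide each induced culture in two. Mock-treat one half, give the other 100 µg/ml proteinase K for 30 minutes at 37 °C, and add PMSF to both. Probe these samples for myc, OmpA and SurA, then work out treated/mock ratios for the fusion (F) and SurA (S).

Claim exposure only when F lies clearly below S across replicates. Similar ratios mean that you have not demonstrated it. You can approximate the exposed share as 1 − F/S, although this is an unvalidated correction that assumes equal loss of both proteins inside the cell. If SurA drops heavily, skip the number and induce more gently.

Finally, stain unpermeabilized cells for myc beside known surface and periplasmic controls, and check under phase contrast for elongation, a sign of stress.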